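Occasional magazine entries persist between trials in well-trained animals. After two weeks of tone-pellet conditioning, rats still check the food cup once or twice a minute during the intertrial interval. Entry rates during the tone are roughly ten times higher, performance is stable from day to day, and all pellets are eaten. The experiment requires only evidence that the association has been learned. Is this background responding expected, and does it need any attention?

Yes, this is expected, and it needs no attention. Well-trained rats still check the food cup occasionally, because the cup and chamber are also associated with food and looking costs almost nothing. One or two entries a minute is an ordinary baseline. A stable tenfold increase during the tone, with all pellets eaten, is clear evidence of learning.

To report it, compare each rat's entry rate during the tone with its rate in an equally long period immediately before the tone. Count only entries made before the pellet arrives, so that you measure anticipation and exclude collection. A paired comparison averaged over the last two or three sessions, alongside an acquisition curve showing both rates, is sufficient. If you want a single score, use tone minus pre-tone responding, since many pre-tone periods will contain no entries and simple ratios become unstable.

There is no reason to extend training or penalise intertrial entries to push the baseline to zero. You can move on to the next stage of the experiment.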